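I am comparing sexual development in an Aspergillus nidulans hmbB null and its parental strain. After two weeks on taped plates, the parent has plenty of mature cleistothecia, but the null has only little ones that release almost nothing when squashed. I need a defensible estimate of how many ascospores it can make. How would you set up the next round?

The natural first move is to seal more tightly, perhaps bagging the plates too. That is unlikely to help, because hmbB nulls seem to fruit best under moderate oxygen restriction. Your parent tolerates a wide range and cannot show you where the mutant's optimum lies.

Instead, fill 9 cm dishes with 40–45 mL of complete agar and use no tape at all. You need both changes. Grow well-separated colonies at 37 °C without light, and check periodically for drying. Support for this recipe is modest, so confirm it against sealed dishes and unsealed dishes of your usual depth.

Allow more time as well. Reserve plates for weeks two, four and six, expecting roughly tenfold more spores at each successive harvest. Survival moves the other way and is about nil by the last, so week four offers a useful balance.

Hunt around the colony border for the occasional full-sized cleistothecium. Measure at least ten cleaned ones, squash each separately and count under the microscope. Report their frequency and yield separately from those of the dwarfs.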